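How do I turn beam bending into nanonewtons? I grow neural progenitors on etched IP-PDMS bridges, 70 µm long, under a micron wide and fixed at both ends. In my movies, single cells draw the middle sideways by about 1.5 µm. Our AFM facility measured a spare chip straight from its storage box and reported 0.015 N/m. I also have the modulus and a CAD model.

Best answer: Your stiffness comes from pushing a dry beam, but your movies show submerged ones. Immersion alone can soften such beams about sixfold, while warming and two days in medium add little. Have the lateral stiffness, k, remeasured in liquid, then multiply by deflection. Provisionally, expect about 4 nN instead of 23. That factor rests on one design, so check yours.

Don't replace or rescale the wet value with your model. Even submerged, these beams can be three to eight times stiffer than calculations without built-in tension predict.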